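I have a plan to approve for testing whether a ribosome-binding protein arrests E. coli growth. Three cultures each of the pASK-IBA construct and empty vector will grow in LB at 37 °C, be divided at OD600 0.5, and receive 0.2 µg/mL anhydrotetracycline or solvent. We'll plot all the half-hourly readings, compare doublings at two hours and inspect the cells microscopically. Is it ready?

The verdict will depend on a control that is itself dosed, and such controls hide effects when they mimic the treatment. Drug solvents can do so in infected mice, relieving enough disease to make a good medicine look feeble.

For that to happen here, induction would have to slow the empty-vector cells, narrowing their lead over the construct. Anhydrotetracycline can do this when it's added at inoculation, even though it leaves plasmid-free cells alone.

These cultures, however, first meet it at OD600 0.5. With this type of vector, in LB and at this dose, that's the timing at which empty-vector growth holds up and arrest by a protein still shows. The solvent halves already supply the uninduced baseline. I'll approve the plan as written and start the overnight cultures.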